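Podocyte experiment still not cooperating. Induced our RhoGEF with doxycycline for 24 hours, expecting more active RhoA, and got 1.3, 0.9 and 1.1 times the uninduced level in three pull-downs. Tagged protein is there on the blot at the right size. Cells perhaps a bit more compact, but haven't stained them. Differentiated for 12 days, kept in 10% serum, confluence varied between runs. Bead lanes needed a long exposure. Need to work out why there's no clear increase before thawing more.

My best bet is that the pull-down can't resolve a change yet: faint bead lanes suggest GTP hydrolysis or weak beads, while serum and variable confluence muddy the baseline. I'll test spare lysate loaded with GTPγS or GDP, and replace the beads if those don't separate. Next run, I'll match confluence, drop to 0.5% serum overnight, lyse cold, and get at least 500 µg onto beads within 10 minutes.

The cells may also have adapted by 24 hours, so I'll add 4 and 8 hours, or only a few may express, which would need sorting.

Before thawing, I'll stain any remaining cells for the tag, F-actin and phospho-myosin. Stronger staining in tagged cells would point to the assay, so I'd try G-LISA. If they match their neighbors, I'll check GEF localization, autoinhibition and Rac1/Cdc42 specificity.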